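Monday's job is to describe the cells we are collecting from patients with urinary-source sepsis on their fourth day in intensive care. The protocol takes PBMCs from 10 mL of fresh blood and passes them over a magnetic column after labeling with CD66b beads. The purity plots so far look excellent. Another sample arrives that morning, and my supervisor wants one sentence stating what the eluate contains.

The natural move is to quote CD66b purity and write "low-density granulocytes." But septic PBMCs can yield two bead-bound populations that both pass that gate: CD66b-high granulocytic cells resembling PMN-MDSCs, and CD66b-low CD14⁺CD15⁻ monocytic cells resembling M-MDSCs when HLA-DR is low. I therefore cannot skip CD14. I'll stain the input and eluate, then read CD14 against CD66b across all live singlets, monocytes included. There is no dependable ratio to borrow, so each patient gets a measured description: "CD66b⁺ cells enriched from PBMCs, X% granulocytic and Y% monocytic."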